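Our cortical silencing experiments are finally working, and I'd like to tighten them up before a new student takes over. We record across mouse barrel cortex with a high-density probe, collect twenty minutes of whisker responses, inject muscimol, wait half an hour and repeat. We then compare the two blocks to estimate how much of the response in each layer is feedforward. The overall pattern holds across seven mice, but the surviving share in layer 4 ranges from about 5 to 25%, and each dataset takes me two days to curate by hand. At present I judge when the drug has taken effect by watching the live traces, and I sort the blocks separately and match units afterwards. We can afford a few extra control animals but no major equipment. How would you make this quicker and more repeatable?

Record continuously and sort both blocks together in Kilosort with drift correction, which eliminates manual matching. Apply fixed Bombcell or SpikeInterface criteria to the baseline block so silenced units aren't rejected, and review only borderline cases.

Standardize injection volume, rate and distance. Replace watching traces with a rule, such as evoked multiunit activity outside layer 4 staying below 5% of baseline for ten minutes, at fixed thresholds.

Your layer 4 spread may reflect incomplete block or varying pickup of thalamic axons, so separate out brief, very early spikes with a slow, widespread second peak, which default filters may reject. Muscimol also suppresses cortical spiking driven by thalamus, so surviving spikes don't measure the feedforward share. The early current source density sink is a better estimate, but muscimol can reduce thalamic axon firing too. That may not hold in barrel cortex, so check whether the sink's onset shrinks between blocks.

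Add two or three saline mice, and have the student validate the pipeline against your seven curated datasets.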